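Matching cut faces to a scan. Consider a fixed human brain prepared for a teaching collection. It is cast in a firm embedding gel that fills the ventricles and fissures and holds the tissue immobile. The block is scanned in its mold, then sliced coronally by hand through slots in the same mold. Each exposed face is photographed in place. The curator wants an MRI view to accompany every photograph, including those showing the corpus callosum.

The choice of model depends on whether the hemispheres could move independently after scanning. In an unsupported brain, the fissure can open or close and the halves probably slide lengthwise. One cut may then correspond to two MRI depths, which calls for separate hemisphere masks and blended transformations. Here the gel and mold preserve the scanned arrangement, so the ordinary model of one gently curved surface is appropriate.

Begin with a single 3D mask covering the brain and excluding the gel. Convert the photograph to grayscale and downsample it to the voxel size. Because brightness means different things in the two images, use modality independent neighborhood descriptors, which record the likeness of each pixel to the eight around it. Minimize the summed Euclidean distance between descriptors with a bounded, gradient-free optimizer.

The fit proceeds in four stages. First, search rigid poses around the expected slot position, covering about 20 mm of depth and 30° about each axis, and refine promising ones on successively finer grids. Second, estimate a 3D affine transformation. Third, estimate in-plane displacements at about 32 evenly placed control points, joined by Gaussian radial basis functions. Fourth, optimize all three displacement components together. This last stage remains useful because a blade can wander, and stretching within the plane cannot recover anatomy from another depth. The corrections should be small in a supported specimen, but the bounds should be loose enough that the solution does not rest against them.

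After every stage, draw the photograph's gray-white boundary on the resampled MRI. Contours with a different branching pattern point to a depth error. Examine the Jacobian as well, and question local expansion or shrinkage much above 10%. Visual agreement is not a measurement of accuracy, so check several landmarks chosen independently of the fit.

Once both sides and the midline agree, export the MRI view from this single transformation.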